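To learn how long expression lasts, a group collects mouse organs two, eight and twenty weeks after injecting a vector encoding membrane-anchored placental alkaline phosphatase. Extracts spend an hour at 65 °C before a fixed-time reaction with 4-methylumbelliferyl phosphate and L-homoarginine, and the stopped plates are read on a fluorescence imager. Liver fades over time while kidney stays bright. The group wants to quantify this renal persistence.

The organ that stays bright is mouse kidney, whose native phosphatase activity can withstand both heating and L-homoarginine. Since native and reporter enzymes release the same fluorophore, activity per milligram is S(t) = R(t) + B(t), reporter plus background. Even when R reaches zero, S can remain high and mimic persistence. Age-matched vehicle kidneys supply B, so estimate R at each harvest as the treated mean minus the vehicle mean, with a confidence interval. Regard the plateau as probable background unless that difference is positive and staining or reporter mRNA confirms it.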